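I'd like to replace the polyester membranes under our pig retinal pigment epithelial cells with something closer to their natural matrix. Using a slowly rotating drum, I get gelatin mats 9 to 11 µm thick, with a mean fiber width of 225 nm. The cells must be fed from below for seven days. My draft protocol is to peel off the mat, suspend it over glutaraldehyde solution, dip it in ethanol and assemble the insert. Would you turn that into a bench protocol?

The most important change comes before you spin any gelatin: cover the drum with a thick mat of polyvinylpyrrolidone (PVP) fibers. Glutaraldehyde solution also gives off water vapor, which can merge unprotected gelatin fibers and close the feeding route. You might expect softened PVP to clog the pores too, but it forms a film underneath, apparently capturing moisture while the gelatin holds its diameter.

1. Prepare 10% w/v PVP (1.3 MDa) in ethanol. Begin at 10 kV and 5 mL/h, around 20% relative humidity and 30 °C, and collect about 175 µm.
2. Add the gelatin directly, dispensing the volume calibrated to give 10 µm. Move the layers together into a desiccator.
3. Suspend the intact stack over 25% glutaraldehyde in a closed container in the fume hood. Allow 90 minutes at room temperature, since an hour is unlikely to give a week's stability.
4. Check offcuts by electron microscopy, looking for open fibers on top and a continuous layer beneath. Compare about 100 gelatin fiber widths with their untreated values.
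5. Assemble the insert dry, with gelatin toward the cells, without creasing the brittle backing. Postpone your ethanol dip until the membrane is clamped, because it dissolves the support.
6. Submerge the insert to clear the PVP. Give it four hours in 2 M glycine to quench aldehydes, two washes in buffered saline, and time to equilibrate in medium.

The protective mechanism is unproven, as is the margin over bare gelatin. Make a gelatin-only control the first time, and hold container volume and mat area fixed between runs. Confirm that cell-free inserts last seven days, then keep the shortest exposure that achieves this. If you compare stiffness with native tissue, test the membrane wet and free of PVP.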